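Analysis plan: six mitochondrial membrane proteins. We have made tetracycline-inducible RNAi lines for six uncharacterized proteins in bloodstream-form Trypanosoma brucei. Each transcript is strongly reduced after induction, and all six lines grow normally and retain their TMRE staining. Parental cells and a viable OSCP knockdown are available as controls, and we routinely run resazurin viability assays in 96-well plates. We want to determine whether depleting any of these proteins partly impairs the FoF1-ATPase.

The primary endpoint will be sensitization to carboxyatractyloside, which blocks the ADP/ATP carrier supplying the enzyme. Spare ATPase capacity keeps growth and TMRE normal, and oligomycin may shift only about twofold even after heavy depletion. Carrier inhibition can give tenfold or more. Because the evidence is thin, we will first compare both drugs on our controls. After about four days of induction, we will titrate into the millimolar range and calculate EC50(uninduced)/EC50(induced). Log ratios exceeding parental variation will count as hits, pending blue native and carrier immunoblots.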